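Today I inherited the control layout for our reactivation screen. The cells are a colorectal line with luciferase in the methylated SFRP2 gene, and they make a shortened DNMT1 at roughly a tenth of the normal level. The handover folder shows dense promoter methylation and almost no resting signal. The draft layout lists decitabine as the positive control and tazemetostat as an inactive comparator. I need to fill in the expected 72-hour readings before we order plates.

Ordinarily I would put tazemetostat near vehicle, since EZH2 inhibition barely moves densely methylated genes. That rule assumes intact DNMT1, and here it could leave my estimate an order of magnitude too low. Our shortened, scarce protein may preserve methylation while failing to bring in enough repressors. A dark, methylated reporter can still be primed.

So my entry for tazemetostat is roughly tenfold induction or more, with no methylation loss. For decitabine, I will enter stronger induction with methylation loss. Tazemetostat cannot be our inactive comparator, and swapping in an EED or class I HDAC inhibitor would bring the same problem. Vehicle will be the negative control.

Before fixing the layout, I will run 72-hour dose series around 1 µM tazemetostat and 300 nM mocetinostat, plus decitabine, in these cells and their parent. Each reading gets divided by its own line's vehicle, and matched wells go for bisulfite sequencing. I expect far smaller parental responses. The evidence covers only one truncated allele in one background, so this pilot will set our actual ranges.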